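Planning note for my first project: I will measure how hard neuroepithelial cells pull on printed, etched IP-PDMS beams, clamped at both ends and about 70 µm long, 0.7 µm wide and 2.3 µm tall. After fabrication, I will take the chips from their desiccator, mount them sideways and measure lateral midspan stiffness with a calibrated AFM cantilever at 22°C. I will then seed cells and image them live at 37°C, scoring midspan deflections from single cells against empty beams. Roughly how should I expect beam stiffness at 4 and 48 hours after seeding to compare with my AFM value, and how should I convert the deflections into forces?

For an unstressed beam clamped at both ends, lateral midspan stiffness is 16Ehw³/L³. Taking a modulus of about 15 MPa, a recalled nominal figure, gives roughly 0.5 nN/µm. The AFM measurement absorbs uncertainty in modulus and etched dimensions, and gravity is negligible at this scale, so sideways mounting is harmless. The measurement nevertheless describes a dry beam at 22°C, while the cells pull on one soaking in warm medium.

Warming changes an ideal rubber's modulus by only about 5%, and a soft protein film a few nanometres thick should add little. Changes in length matter much more, because the clamps turn expansion into compression. The lateral buckling strain is π²w²/(3L²), only about 0.03%. With a typical silicone expansion coefficient of 0.03% per degree, warming by 15°C on a rigid chip supplies around 0.45%, over ten times that threshold. Tension left by curing shrinkage may keep the beam straight, but then tension contributes heavily to the AFM stiffness, and warming relieves some of it.

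The medium also acts on the material. Bulk PDMS absorbs little water, but an etched photopolymer this thin may absorb more, and even 0.1% linear swelling matters here. Water can soften the network, while leaching of uncured material can shrink and stiffen it, possibly over days. Empty beams reveal shared changes in shape, but a beam can lose much of its stiffness while remaining straight.

Softening by 4 hours is therefore the best guess, potentially severalfold, but its size and even its direction depend on unknown prestress and whether buckling occurs. The 48-hour value cannot be assumed to match it.

Multiplying by the dry stiffness risks a large force error that could masquerade as changing cell contractility. Lateral force-deflection curves should instead be measured on identically treated, cell-free beams in medium at 37°C, at 4 and 48 hours. They should span the observed deflections, since stretching makes the response nonlinear as displacement approaches the beam width. Each cell's force is then read from the time-matched curve.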